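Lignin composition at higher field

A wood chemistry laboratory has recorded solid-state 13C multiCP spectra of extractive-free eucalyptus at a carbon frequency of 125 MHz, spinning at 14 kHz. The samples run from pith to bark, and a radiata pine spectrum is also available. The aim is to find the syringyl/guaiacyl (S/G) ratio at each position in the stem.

Fit the eucalyptus spectra with one shared set of peaks, allowing only amplitudes to differ between samples. Subtracting scaled pine would roughly preserve the radial trend but flatten it and about halve the ratios. Softwood has its own shoulder near 153 ppm, which probably cancels real S signal. MultiCP addresses unequal polarization transfer, but leaves that shoulder in place.

Place an S peak at 153 ppm and G peaks at 148.5 and 146.5 ppm, adding any overlapping neighbors. Begin with pseudo-Voigt lines that are 90% Gaussian. Refine them on one representative spectrum, permitting shifts of about 0.1 ppm and small changes in width and shape. Then lock those parameters, fit the series, and calculate S/G = A(153)/[A(148.5) + A(146.5)] from the areas. Repeat about seven times, with starting Gaussian fractions from 90% to 10%, and report the mean and standard deviation.

Support comes from poplar, and results differ among laboratories, so check several stem positions by HSQC NMR.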